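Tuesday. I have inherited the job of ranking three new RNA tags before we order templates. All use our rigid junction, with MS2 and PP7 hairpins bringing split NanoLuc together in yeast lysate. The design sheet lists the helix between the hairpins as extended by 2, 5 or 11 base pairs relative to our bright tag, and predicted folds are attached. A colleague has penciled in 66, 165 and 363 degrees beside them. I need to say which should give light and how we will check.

Most people would multiply each extension by 33 degrees, as my colleague did. Is there any reason not to? That calculation goes wrong when the length is a total of added nucleotides that pair with one another, because two nucleotides then make only one helical step. This sheet gives base pairs. The multiplication is right as it stands, and halving would introduce an error.

First, I will use the attached folds to confirm that both binding hairpins remain intact, as I would for any order.

Second, I will keep the penciled angles and add the extensions at 0.28 nm per pair. They come to about 0.6, 1.4 and 3.1 nm.

Third, I will rank by orientation and then distance. The 11-pair tag comes back to the starting orientation, so I expect light, though less than the reference gives. The 5-pair tag is near a half turn and may be at background. The 2-pair tag is close but partly turned, so its position relative to the 11 needs measuring. I will not count on flexible protein linkers to save the 5.

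Fourth, I will request a few more lengths so that the series runs from 0 to 12 pairs. Junction geometry makes the angles approximate, and the orientation model comes from one scaffold family. A dip followed by recovery would support it for our tags. I will also test both hairpin orders before anyone changes stems or linkers.

Fifth, I will titrate each RNA with the low-affinity SmBiT reporter and compare fold change over reporter alone at matched amounts, staying below the range where excess RNA separates the halves. The plate needs single hairpins, a binding-defective mutant and a flexible benchmark. Any dark design gets checked for misfolding.

I can tell my colleague that the angles stand and the order can go ahead.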